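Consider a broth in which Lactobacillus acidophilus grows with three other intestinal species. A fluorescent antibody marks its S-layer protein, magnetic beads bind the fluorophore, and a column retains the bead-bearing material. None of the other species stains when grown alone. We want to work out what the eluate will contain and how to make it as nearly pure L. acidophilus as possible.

Suppose we capture T target cells, each carrying on average k adherent foreign cells. Ignoring free contaminants, purity is T/(T + kT), or 1/(1 + k). Neither better specificity nor column washing lowers k, so we must cut the apparently protein-based attachments before separation. Hence, after antibody and bead binding, remove serum, apply 0.25% trypsin-EDTA for 15 minutes at 37 °C, and run the column. Fluorescence and bead capture can persist, preserving T as k falls. Since this is not established across antigens, check recovery against an undigested sample and purity through plating and sequencing.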